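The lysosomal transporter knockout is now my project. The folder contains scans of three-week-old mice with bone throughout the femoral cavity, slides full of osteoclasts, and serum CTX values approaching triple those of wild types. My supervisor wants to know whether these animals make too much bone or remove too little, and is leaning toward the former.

I cannot clear the osteoclasts on CTX, which can be this high even when they scarcely resorb. Nor will dividing by TRAcP 5b rescue it, as this knockout might hamper TRAP export too.

I need to see pits. With no usable marrow, I will take spleens now from six mice per genotype, culture the cells on bone with M-CSF and RANKL, and calculate pit area per osteoclast for each mouse. I will set a cutoff from wild-type scatter first. If osteoclasts form and the knockout/wild-type confidence interval sits below it, removal has failed.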